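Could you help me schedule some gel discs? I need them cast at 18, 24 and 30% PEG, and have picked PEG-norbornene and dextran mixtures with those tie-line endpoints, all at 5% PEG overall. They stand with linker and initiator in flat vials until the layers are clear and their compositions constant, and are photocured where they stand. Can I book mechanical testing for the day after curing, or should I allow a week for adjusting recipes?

Your timetable rests on reading a product's composition from a phase diagram, which can mislead if the material sets before it reaches equilibrium. With PEG and dextran, that happens when a vortexed mixture goes directly under the lamp. Polymer content then follows overall PEG, probably because the phases are partly homogenized, and three recipes at 5% would come out much alike.

Your layers, however, have stopped changing, and nothing remixes them before curing. That is exactly the condition a tie-line describes. The upper layers will have their endpoint concentrations when the light comes on, and the shared overall PEG simply means that the richer layers are thinner.

The PEG levels need no adjusting, but linker may partition into the dextran layer, so first confirm that a trial upper layer of each recipe gels. If all three set, cure as planned, cut discs of equal thickness from the upper layers, and book the instrument for the next day.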